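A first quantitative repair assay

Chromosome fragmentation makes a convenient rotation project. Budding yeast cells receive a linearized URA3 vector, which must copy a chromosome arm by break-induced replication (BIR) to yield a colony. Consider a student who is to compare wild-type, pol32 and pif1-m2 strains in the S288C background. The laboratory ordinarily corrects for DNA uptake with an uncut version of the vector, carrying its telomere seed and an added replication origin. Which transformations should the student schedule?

Schedule the linearized vector and pRS416, a seed-free centromeric URA3 plasmid, for all three strains. The customary circle serves in wild type and pol32, but it can give no transformants in pif1-m2 despite needing no repair. A zero denominator leaves efficiency undefined, and a depressed one inflates it, which could hide a defect.

Transform parallel portions of each competent preparation with 100 ng of either DNA, select for Ura+ colonies, and calculate:

BIR efficiency = linearized-vector transformants / pRS416 transformants.

The wild-type series must be new. Changing the control shifts calculated efficiency, so values obtained with the old circle cannot be pooled or directly compared with these.

Is this sure to work? The student can rely on pRS416 transforming pif1-m2, and on the linearized vector giving measurable BIR in that strain. What the switch cannot promise is to remove every influence of the seed. Whether the seed partly lowers the linearized vector's yield is unsettled, and pRS416 would not correct for that. Build the rotation around pRS416 from its first week.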